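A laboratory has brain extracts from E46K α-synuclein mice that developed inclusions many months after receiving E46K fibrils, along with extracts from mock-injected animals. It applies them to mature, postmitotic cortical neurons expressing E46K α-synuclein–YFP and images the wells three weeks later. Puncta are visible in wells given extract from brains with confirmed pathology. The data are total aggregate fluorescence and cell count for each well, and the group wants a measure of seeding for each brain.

Suppose aggregate per cell, A, grows at rate g and is diluted by division at rate d. Then dA/dt = (g − d)A, giving A(t) = A(0)exp[(g − d)t]. In HEK293T cells, d is about 0.7 per day, so slow seeds could fade. This is the proposed reason for adding the accelerating A53T mutation to a matched reporter.

These neurons do not divide, so d is zero and even slow growth accumulates, consistent with the visible puncta. Keep the E46K reporter. Divide aggregate fluorescence by cell count, and compare each brain with the mock-injected controls.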